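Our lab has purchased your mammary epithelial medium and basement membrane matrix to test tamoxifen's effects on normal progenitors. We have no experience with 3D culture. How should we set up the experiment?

I would grow the cells in matrix domes, treat for a week, then replate them in a colony assay, because 3D growth alone doesn't measure progenitor numbers. Assuming human cells, start with a small pilot using dissociated reduction mammoplasty tissue or early-passage primary cells. Check the product sheets for required supplements, phenol red and hormones, since background estrogens complicate tamoxifen experiments.

Thaw the matrix overnight on ice and use chilled tips. Suspend 10,000 to 20,000 cells per 40 to 50 µL dome, keeping the matrix at 70% or more, and dispense into a prewarmed 24-well plate. Let it set for 20 minutes at 37°C, then gently add 500 µL of warm medium, ideally phenol red-free. Feed every two to three days. Including 10 µM Y-27632 for the first three days improves survival. Practice with a few cell-free domes first.

After five to seven days, begin treatment with 4-hydroxytamoxifen, since cultures activate tamoxifen poorly. Compare vehicle, 1 nM estradiol, and 10, 100 and 1,000 nM drug with and without estradiol. Keep solvent equal at 0.1% or less, protect stocks from light and dose freshly at each feed. Concentrations of several micromolar can cause ER-independent toxicity. Use triplicate wells and eventually at least three donors.

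To harvest, release the structures with cold recovery solution or dispase, dissociate with trypsin and count. Plate 500 and 2,000 cells per collagen-coated 60 mm dish with irradiated 3T3 feeders, without drug. Stain after seven to ten days and report total colony-forming cells per original dome. If you lack feeders, count secondary organoids in fresh matrix instead. For luminal progenitors specifically, start with sorted EpCAM-positive, CD49f-positive cells. Keep feeders out of their 3D cultures, where they can raise progenitor frequency by themselves and mask the estradiol response you want to block. This may not hold in every lab, so check feeder-free survival and response in your pilot, including a denser seeding of 50,000 cells per gel.

Normal cells readily lose ER in culture, so confirm in the pilot that they respond to estradiol before trusting a negative result. Measure PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps day seven, since PGR usually rises but can stay flat in responsive cultures. If none responds, reduce EGF during treatment, shorten the culture or use fresh tissue fragments, which retain hormone responses better.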